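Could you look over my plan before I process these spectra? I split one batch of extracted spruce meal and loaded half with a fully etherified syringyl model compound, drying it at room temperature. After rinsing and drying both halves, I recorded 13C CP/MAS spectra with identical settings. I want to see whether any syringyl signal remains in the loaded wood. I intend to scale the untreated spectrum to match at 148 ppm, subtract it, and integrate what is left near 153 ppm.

Go ahead with the subtraction. It causes trouble when softwood stands in for a hardwood's guaiacyl lignin. There it can roughly halve syringyl/guaiacyl ratios, probably because softwood's own 153 ppm shoulder removes real syringyl signal, and constrained peak fitting is preferable. Your reference is the very spruce that you loaded, so its shoulder is exactly what needs removing.

Scale at 148 ppm, subtract, and integrate as planned. Experience with subtraction varies among labs, so check that two separate packings of untreated meal cancel to a flat baseline.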